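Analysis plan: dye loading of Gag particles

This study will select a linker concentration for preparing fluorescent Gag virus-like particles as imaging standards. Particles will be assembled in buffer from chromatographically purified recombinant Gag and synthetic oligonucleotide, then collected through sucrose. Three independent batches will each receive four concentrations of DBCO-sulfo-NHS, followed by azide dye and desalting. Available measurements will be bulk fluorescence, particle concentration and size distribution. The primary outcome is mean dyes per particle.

Bulk loading will be attributed directly to the Gag particles. That attribution is unsafe for enveloped particles harvested from culture medium, because extracellular vesicles co-purify and may capture most of an amine-reactive label. Here, assembly uses purified components and involves no budding from cells, so there is no vesicle population to account for. Mock-culture controls and a vesicle correction are therefore unnecessary.

Fluorescence will be converted to molar dye concentration against standards in the same buffer, using dilutions within the linear range. This concentration will be multiplied by Avogadro's number and divided by particles per litre, counted after desalting. The value from a parallel reaction without linker will be subtracted to allow for adsorbed and residual dye.

Technical replicates will be averaged within each batch, and each linker concentration will be summarised by the mean and standard deviation across batches. Size distributions and recovery will be compared with those of untreated particles. We will select the concentration giving the highest loading without evident aggregation or particle loss.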